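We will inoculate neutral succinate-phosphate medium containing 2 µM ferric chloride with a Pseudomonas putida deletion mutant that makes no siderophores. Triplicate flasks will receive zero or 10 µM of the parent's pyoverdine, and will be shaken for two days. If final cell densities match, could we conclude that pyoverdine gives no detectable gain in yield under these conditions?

Supplying a species with one of its own products raises the possibility that controls supply themselves, hiding the benefit. Wild-type cells can do so here, since 2 µM ferric chloride induces pyoverdine synthesis where fresh ferrous sulfate can repress it. That masking requires a working biosynthetic pathway, however, and this mutant has none. Its controls will lack pyoverdine however hungry for iron they become, so the conclusion would stand.

1. Keep the ferric chloride medium as drafted.
2. Inoculate all flasks equally and shake for two days.
3. Read density at 600 nm, and report the difference with its confidence interval.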